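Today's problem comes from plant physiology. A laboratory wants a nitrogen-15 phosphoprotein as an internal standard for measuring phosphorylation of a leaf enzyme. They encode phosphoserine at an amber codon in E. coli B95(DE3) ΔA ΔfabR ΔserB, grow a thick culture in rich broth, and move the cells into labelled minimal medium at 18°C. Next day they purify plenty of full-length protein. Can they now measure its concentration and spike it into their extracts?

Not yet, because up to nine molecules in ten may carry no phosphate. This host lacks release factor 1, so near-cognate tRNAs can fill the amber position with ordinary amino acids while yield stays high. Instead, dilute a starter 1:100 straight into complete labelled medium, induce at OD600 0.6–0.8, and express at 37°C, approaching 25°C only for solubility. Roughly 80–90% phosphorylation is achievable, though evidence across sites is thin. So check on a Phos-tag gel beside unphosphorylated protein, dividing the shifted intensity by shifted plus unshifted.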